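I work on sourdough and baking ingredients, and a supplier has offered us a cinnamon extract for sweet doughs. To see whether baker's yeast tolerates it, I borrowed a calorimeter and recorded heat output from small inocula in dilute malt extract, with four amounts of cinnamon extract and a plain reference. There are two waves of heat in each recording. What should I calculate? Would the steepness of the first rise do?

Those waves arise because yeast releases heat as it grows, slows as one resource runs short, and then switches metabolism. Accumulated heat therefore follows both biomass made and food used. The first rise says nothing about the second wave, and it can stay equally steep when maximal rate and nutrient affinity change in opposite directions.

Draw power P against the running heat total H. Fit one wave at a time, on that same axis, with P = r0·H·(H0 − H)/(H0 − H + Hf). This yields the maximal rate r0, the heat H0 at which food would run out, and Hf, which grows as apparent affinity weakens. Skip the switch and the final tail.

Then compare each wave with its plain counterpart using x = Hf,plain/(Hf,plain + Hf,cinnamon) and y = x·r0,cinnamon/r0,plain. Tolerance keeps both waves near (0.5, 0.5). A vertical drop shows a reduced maximal rate, a slide toward the origin shows weaker affinity, and a level shift shows compensation.

The supporting evidence is bacterial and sparse. For your yeast, check that residual scatter stays under roughly 1.5% of peak power and that repeat vials agree.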